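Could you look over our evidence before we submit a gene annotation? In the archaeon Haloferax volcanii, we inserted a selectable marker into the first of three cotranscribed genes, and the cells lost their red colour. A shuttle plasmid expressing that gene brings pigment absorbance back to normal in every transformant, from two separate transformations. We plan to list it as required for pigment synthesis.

First find out what your transformants express. The shuttle plasmid may have recombined into the locus and restarted two genes that the marker silenced. How often this happens is unknown, but it can affect every clone, so agreement is no safeguard.

Measure both downstream transcripts in your pigment cultures, alongside wild type, mutant and empty vector. Test the red transformants for integration by vector-to-chromosome PCR, and for repair using primers outside the cloned region. Colour with the downstream genes still silent supports your annotation. If their expression has returned, assign the phenotype only to the operon.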